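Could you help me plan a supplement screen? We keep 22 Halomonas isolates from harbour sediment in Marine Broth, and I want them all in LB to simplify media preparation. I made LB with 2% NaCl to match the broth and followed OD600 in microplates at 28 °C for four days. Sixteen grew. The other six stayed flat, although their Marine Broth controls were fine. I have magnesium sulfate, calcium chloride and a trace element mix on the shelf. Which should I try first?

Your six failures have seen LB only at 2% NaCl. A Halomonas strain's salt requirement depends on the base medium and is often higher in LB, so try more NaCl before any supplement. Expect it to rescue roughly three quarters of such failures.

1. Mix 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting any premix salt. Test all 22, with 20 g/L LB as the fallback.
2. Preculture in each test medium at 28 °C beside Marine Broth controls, allowing 14 days from frozen stock.
3. Start replicate curves at OD600 0.05, blank each medium and salt level separately, and read until stationary phase.
4. Choose using both growth rate and maximum OD600, and confirm rescues by subculturing in the same medium.

Keep isolates that fail at both levels in Marine Broth. Your supplements are worth trying on those, but claim a requirement only if adding the component restores growth. Why extra NaCl helps is unknown, and whether magnesium could do the same remains untested.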